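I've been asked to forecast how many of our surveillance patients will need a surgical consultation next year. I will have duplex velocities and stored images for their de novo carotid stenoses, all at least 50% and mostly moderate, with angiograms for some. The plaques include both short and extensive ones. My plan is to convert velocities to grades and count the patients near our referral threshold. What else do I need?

Longer carotid stenoses can show slightly higher velocities, so my count could include some that look tighter than they are. Length itself may not be the cause, and results differ between labs. I'll record total length and seek other imaging for borderline cases. Before adjusting anything, I'd need to regress log peak velocity on log lumen area and log length in our independently imaged patients, finding a clearly positive length coefficient and better grading in held-out cases. Until then, I'll forecast from our validated criteria and remove nobody because their plaque is long.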